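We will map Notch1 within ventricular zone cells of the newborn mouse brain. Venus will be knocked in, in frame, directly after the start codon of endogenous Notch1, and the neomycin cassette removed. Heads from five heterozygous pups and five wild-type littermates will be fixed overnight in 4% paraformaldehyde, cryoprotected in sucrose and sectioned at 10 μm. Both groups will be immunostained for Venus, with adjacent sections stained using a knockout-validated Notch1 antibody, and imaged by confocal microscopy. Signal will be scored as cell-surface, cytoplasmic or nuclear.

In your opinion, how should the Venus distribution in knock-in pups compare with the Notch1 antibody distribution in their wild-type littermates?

Let's follow the protein as it leaves the ribosome. Normally, the first thing Notch1 presents is its N-terminal signal peptide. The signal recognition particle binds it and delivers the ribosome to the ER, where the peptide is removed and the receptor's ectodomain enters the lumen to be folded and glycosylated before travelling to the surface.

With Venus directly after the start codon, we make about 240 residues of a rapidly folding cytosolic protein first. The signal peptide is now internal, and we would expect it to work poorly. Chains that miss the ER remain in the cytosol, where the cysteine-rich ectodomain cannot fold properly, and are probably degraded, perhaps leaving stable Venus fragments. Could the displaced signal still work sometimes? It could, but Venus lies upstream of the cleavage site, so signal peptidase would separate it from the receptor, leaving it on the cytosolic side. Neither route gives us a faithful tag, and this affects essentially every molecule made from the allele.

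We could also be falsely reassured. The untouched allele should keep heterozygous pups largely normal and supply normal Notch1 antibody staining. Meanwhile, Venus should still appear in the ventricular zone because it uses the Notch1 promoter. Any free Venus is small enough to enter nuclei, where we might mistake it for activated Notch, even though the true nuclear fragment comes from the receptor's opposite end.

So we should expect the distributions to differ. Wild-type antibody staining should show membrane and vesicular Notch1, with at most weak nuclear signal if the epitope is intracellular. Venus will probably be weak, diffuse or ER-associated in the cytoplasm, possibly also nuclear, with little true surface labelling. We should move Venus to just after the signal peptide cleavage site to follow the ectodomain, or to a tolerated intracellular position to follow nuclear entry, and confirm processing, surface delivery and signalling before making the mice.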